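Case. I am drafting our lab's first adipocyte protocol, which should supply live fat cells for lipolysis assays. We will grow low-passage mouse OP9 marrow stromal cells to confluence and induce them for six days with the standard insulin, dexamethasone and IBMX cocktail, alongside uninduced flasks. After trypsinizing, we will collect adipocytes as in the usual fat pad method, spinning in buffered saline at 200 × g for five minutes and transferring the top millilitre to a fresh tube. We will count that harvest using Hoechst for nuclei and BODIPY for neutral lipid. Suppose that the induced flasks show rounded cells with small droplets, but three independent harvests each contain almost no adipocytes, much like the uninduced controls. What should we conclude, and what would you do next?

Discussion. Three empty harvests make failed differentiation a tempting conclusion, but that reading requires any adipocytes you made to have reached the top millilitre. Your count never looks anywhere else, so it is worth asking whether these cells would float.

A mature fat pad adipocyte floats because one huge droplet fills most of its volume. Triglyceride has a density of about 0.91 grams per millilitre, the rest of a cell roughly 1.06, and saline about 1.005. On those figures, lipid must occupy more than a third of the cell before it rises at all. Rounded cells with small droplets after six days could easily fall short. They would sediment with the undifferentiated cells, and the top of the tube would be nearly empty in both groups, however often you repeated the harvest.

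Could induction nevertheless have failed? Stressed cells can round up and accumulate droplets, so appearance does not prove identity. However, I know OP9 as a line that differentiates readily, and yours are at low passage and look as young adipocytes should. Failure remains possible, but this harvest cannot distinguish it from success.

Rupture during handling is a weaker explanation, since it mainly affects large, lipid-filled cells and your spin is gentle. Incomplete detachment seems unlikely to remove almost every rounded cell from three trypsinized harvests. A BODIPY failure would leave Hoechst-positive cells with droplets still visible in transmitted light. None of these accounts fits as naturally as sinking.

I am therefore fairly confident that you are making immature adipocytes and discarding them with the pellet. On the next harvest, keep the induction unchanged and apply your existing stains to both the resuspended pellet and the top fraction, from induced and uninduced flasks. I expect plentiful droplet-bearing cells in the induced pellet and far fewer in the control pellet. If so, replace the flotation step in your protocol with collection of the pellet, and use that suspension for lipolysis, with the BODIPY-positive count telling you how many fat cells you have added.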